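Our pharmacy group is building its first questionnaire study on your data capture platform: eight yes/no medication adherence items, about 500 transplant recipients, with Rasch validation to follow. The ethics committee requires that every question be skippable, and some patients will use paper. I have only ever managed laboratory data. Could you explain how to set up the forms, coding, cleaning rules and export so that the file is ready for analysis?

Aim for one row per patient and one column per item, with skipped answers always distinguishable from No. Rasch analysis handles gaps, so skippable questions are no problem.

Build one form with identical wording, order and recall period on screen and paper. Use optional Yes/No radio buttons with no default and a way to clear the answer. Avoid checkboxes, where unticked is ambiguous, and branching. Add study ID, date, site, mode (paper or electronic) and the groups you will compare, such as age, sex and organ. Keep identifiers separately.

Name the items adh1 to adh8 and store answers as given, with 1 for Yes, 0 for No and blank for missing. Record reasons such as skipped or illegible in separate fields, because a code like 99 can get analysed as a score. Note in a data dictionary which items need reversing, and do that once, in the analysis script, so that 1 always means more adherent.

Preprint IDs on the paper forms and have two people enter them independently. If staffing is short, enter once and check a random 10 to 20%, widening the check if you find errors. Agree the cleaning rules beforehand: both boxes ticked means missing, a clear correction stands, and the first completed submission wins if someone uses both modes. Check weekly for duplicate IDs, impossible dates and frequently skipped items, and log every correction as you would in the laboratory. Never fill in gaps, even with the likeliest answer, since that makes responses too predictable and can make a sound questionnaire fail the Rasch fit test. Keep partial forms and those with all Yes or all No answers.

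Export a CSV of numeric codes with the dictionary, keep an untouched copy, and clean by script. Before launch, put ten dummy patients through both routes and into the Rasch software, including a partial form and an entirely blank one. Above all, confirm that blanks arrive as missing and have not become zeros.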